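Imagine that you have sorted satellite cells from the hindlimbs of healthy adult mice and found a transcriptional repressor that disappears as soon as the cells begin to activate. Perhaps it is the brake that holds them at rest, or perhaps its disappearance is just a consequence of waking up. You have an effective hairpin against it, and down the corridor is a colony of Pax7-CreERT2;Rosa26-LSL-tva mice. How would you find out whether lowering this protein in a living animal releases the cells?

Those mice put the receptor for the avian vector RCAS on their satellite cells. Now, you have learned that retroviruses prefer dividing cells, so you may want to abandon the vector or damage the muscle first. But damage starts activation signaling within minutes, and your question is gone. What I want you to remember is that repeated intravenous doses of concentrated RCAS can label enough cells with no injury at all. One possible reason is that avian retroviruses need mitosis less strictly than murine leukemia virus does.

So you make two RCASBP(A) stocks, one targeting and one scrambled, with U6 driving the hairpin and CMV driving mCherry. You give tamoxifen, wait three days, and inject the tail vein three days running. At 72 hours, you look at a few mice. Their fibers should be dark, which suggests that any later glow arrives by fusion. Three weeks after the last dose, you harvest the rest, fix straight away, and image mCherry and laminin alongside Pax7 or MyoD.

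What do you count? In each mouse, start with the labeled single cells. In controls, more than 95 percent should have Pax7 and fewer than 5 percent MyoD. If control MyoD is high, suspect damage. Next, divide labeled fibers by labeled single cells over entire cross-sections. This activation index catches cells that have fused and helps allow for uneven infection. Controls will have a few labeled fibers, but losing a real brake should raise both MyoD and the index, even if total Pax7 numbers never move.

The evidence here is modest, and laboratories disagree. Run a pilot, measure the labeled fraction of Pax7+ cells, and choose your dose and sampling accordingly. Inject mice without TVA to learn your background. Give EdU while dosing, since a cell resting today might have been dividing when infected. Finally, speak only for the labeled cells. For the entire pool, you need a conditional knockout.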